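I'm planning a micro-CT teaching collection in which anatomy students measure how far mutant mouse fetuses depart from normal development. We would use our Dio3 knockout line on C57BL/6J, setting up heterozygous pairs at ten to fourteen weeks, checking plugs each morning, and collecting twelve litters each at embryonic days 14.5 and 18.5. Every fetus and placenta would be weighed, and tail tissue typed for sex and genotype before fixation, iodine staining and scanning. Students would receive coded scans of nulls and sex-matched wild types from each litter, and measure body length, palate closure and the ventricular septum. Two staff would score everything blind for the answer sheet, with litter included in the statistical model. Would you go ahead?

The comparison depends on whether your wild-type littermates represent normal development. Dio3 inactivates thyroid hormone in the maternal uterine tissue as well as in the placenta and fetus, and every fetus here has a heterozygous mother. Because the gene is imprinted, her own thyroid physiology may also depend on which parent gave her the mutation. Wild types in these litters could therefore have altered hormone exposure and growth. I am unsure how large that shift would be, but neither blind scoring nor a litter term can reveal something shared by every litter. Students could measure the effect of fetal genotype correctly while misjudging the distance from normal.

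Timing is the other substantial risk. At E14.5, the palate is normally still elevating or fusing and the ventricular septum is just completing closure. Morning plugs leave conception uncertain by several hours, so an opening at that age may reflect ordinary variation or mild delay. By E18.5, it is much more convincing as a defect.

Imprinting does not confuse your fetal genotypes, since nulls lack both copies and wild types have both. Iodine shrinkage will affect absolute length, but identical processing should largely preserve the comparison. Twelve litters should yield roughly twenty nulls per age before losses, which is adequate for teaching, and genotyping everything will expose any major shortage of survivors.

I would go ahead, adding about four litters per age from wild-type C57BL/6J pairs of the same age, housed and processed alongside the others. Use these as the normal reference, while keeping the littermates to show the effect of fetal genotype. On the answer sheet, record the E14.5 palate and septum as stages of closure, and reserve the diagnoses of cleft palate and septal defect for E18.5.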